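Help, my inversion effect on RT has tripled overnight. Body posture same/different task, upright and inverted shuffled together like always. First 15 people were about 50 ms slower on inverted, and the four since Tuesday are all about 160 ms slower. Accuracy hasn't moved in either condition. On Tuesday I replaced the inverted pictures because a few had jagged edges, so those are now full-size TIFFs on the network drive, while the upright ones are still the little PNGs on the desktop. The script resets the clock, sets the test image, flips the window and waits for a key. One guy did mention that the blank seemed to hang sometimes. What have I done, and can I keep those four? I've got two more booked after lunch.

You've almost certainly added image loading time to your inverted RTs. The clock starts before the image is set, so fetching and decoding each big TIFF counts as responding. That explains the extra 110 ms, the hanging blank and the unchanged accuracy.

Before this afternoon:

1. Save a copy of the current script and images.
2. Export the new pictures as local PNGs, matching the upright dimensions. Rotating the upright files by exactly 180 degrees also works and adds no jagged edges.
3. Preload the images, or load them within a fixed-length blank.
4. Reset the clock on the flip. In PsychoPy, call win.callOnFlip(clock.reset) just before win.flip(), and clear earlier keypresses.
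5. Run 20 trials per orientation in both versions, timing from just before setting the image to the flip. The gap between orientations should fall from roughly 110 ms to zero. If so, go ahead with your bookings.

Leave those four out of the RT analysis, unless your logs record actual image onsets so you can correct each trial. Don't subtract a constant, because network delays vary. Their accuracy is probably usable, but their inverted trials had longer blanks, so report results with and without them.

Your first 15 should be fine if both image sets loaded equally fast. Their RTs include a small delay too, so record the script version for everyone.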